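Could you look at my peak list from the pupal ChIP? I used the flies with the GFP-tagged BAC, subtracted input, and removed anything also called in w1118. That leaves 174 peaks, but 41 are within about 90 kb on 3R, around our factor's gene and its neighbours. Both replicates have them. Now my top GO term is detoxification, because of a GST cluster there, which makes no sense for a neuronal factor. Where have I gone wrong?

Those 41 peaks are most likely the footprint of the BAC itself. It carries your gene and its neighbours, and 90 kb is a typical insert size. Reads from the extra copies map back to the native locus, raising the background enough to be called as peaks. Both replicates would share this, and w1118 can't remove it because it lacks the BAC. The GO term then follows from counting one GST cluster as many independent hits.

Look up the clone's end coordinates and view them alongside unsubtracted coverage from the tagged and w1118 samples, in 1 to 5 kb bins. A step up at the BAC ends in the tagged input would confirm extra copies. Expect about 1.5-fold for a heterozygous insertion or twofold for a homozygous one, on a wild-type background.

Mask the whole BAC interval and carry on with the other 133 peaks. Check them for a centrally enriched motif and known targets, then rerun GO against genes expressed in pupae, counting each tandem cluster once. I'd expect detoxification to disappear, and with so few peaks there may be no significant term to replace it.

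Input doesn't reliably cancel the extra copies, but there are two things to check:

- If the input came from w1118 or another stock, sequence input from the tagged flies, ideally from leftover chromatin. You shouldn't need to repeat the ChIP.
- If the input was matched but you literally subtracted tracks, any residual background still scales with copy number. Give MACS2 the ChIP and input BAM files directly, with -g dm and q < 0.05, and make sure the input is at least as deep as the ChIP. Ratios cancel copy number in principle, but keep the mask unless the interval's peak density and motif frequency then look ordinary.

Your factor could still bind its own gene. Restore individual peaks only with independent support, such as a strong match to the motif from your other peaks at a distinct summit, provided random windows of the same size in the BAC rarely match. If a sharp summit stands well above the plateau, you can also test it by ChIP-qPCR as percent of matched input, against a peak-free site inside the BAC so that both have the same copy number. Leave the rest unresolved, and report the interval and the excluded and restored peaks in your methods.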